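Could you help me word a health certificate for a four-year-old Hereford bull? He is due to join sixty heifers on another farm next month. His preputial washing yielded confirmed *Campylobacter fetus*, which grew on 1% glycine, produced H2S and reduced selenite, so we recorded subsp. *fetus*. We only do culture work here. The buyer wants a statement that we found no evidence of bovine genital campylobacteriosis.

Hold the certificate. Subsp. *venerealis* biovar intermedius can give all three results, since it tolerates as much as 1.1% glycine. For now, write "*C. fetus*, subspecies undetermined; *venerealis* not excluded."

Plate his isolate in duplicate at 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine. Only clear growth beyond 1.1% supports *fetus*. That threshold rests on little evidence, so check that it separates genotyped *fetus* from classical *venerealis* and intermedius on your agar. Because a mistake could expose sixty heifers, obtain genetic confirmation from a reference laboratory before signing, whatever the plates show.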